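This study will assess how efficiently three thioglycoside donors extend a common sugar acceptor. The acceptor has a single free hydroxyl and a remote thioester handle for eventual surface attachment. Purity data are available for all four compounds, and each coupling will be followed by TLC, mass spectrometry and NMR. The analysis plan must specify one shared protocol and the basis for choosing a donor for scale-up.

Every donor will be preactivated, because adding promoter to premixed partners could make all three look poor. Thioglycoside promoters appear to react with thioesters as well, although that explanation is unproven and rests on limited examples.

Each pilot will begin with donor at 0.1 M in anhydrous dichloromethane, held over 4 Å sieves for 30 minutes. After cooling to −78 °C, it will receive 3 equivalents of AgOTf in 1:1 ether/dichloromethane and, after five minutes, 1.0 equivalent of p-TolSCl without excess. The acceptor must be withheld until both the reagent color and the donor spot have disappeared. We will then introduce 0.9 equivalent, allow an hour to reach −20 °C, and stop the finished reaction with diisopropylethylamine.

Donors will be ranked by isolated yield based on acceptor, with product identity established by mass and retention of the thioester by NMR. Loss of the acceptor spot will not be scored as coupling, since side reactions also remove it. Any donor that decomposes before acceptor addition will be reconsidered as its imidate.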